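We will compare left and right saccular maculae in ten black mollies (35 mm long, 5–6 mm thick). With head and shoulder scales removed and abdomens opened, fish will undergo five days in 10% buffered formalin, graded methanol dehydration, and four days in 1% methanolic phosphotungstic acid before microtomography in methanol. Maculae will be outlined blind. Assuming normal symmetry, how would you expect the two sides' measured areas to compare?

Suppose we finish with a convincing left–right difference that isn't real. Blind outlining would not protect us if the images themselves were misleading, so let's work back to what could make one macula look smaller.

We would first suspect incomplete staining. Phosphotungstic acid is large and binds tissue as it advances, so it penetrates slowly, and a front stopping near the ears could hide part of a macula. But our fish are only 5–6 mm thick, giving a maximum path of roughly 3 mm. We have removed scales and opened the abdomen, and the gill chambers bring solution close to the floor of the skull, where the saccules sit. Four days is a reasonable allowance for that geometry. The ears also lie at equal depths, so a shortfall would tend to affect both, and we would see it as a poorly contrasted core. Scanning the first fish before taking the others out of stain would reveal that.

Next we consider distortion. Formalin and methanol shrink soft tissue, and the acidic stain may etch the neighbouring otoliths. Shrinkage could reduce areas appreciably, perhaps by a tenth or more as a rough estimate. To create asymmetry, though, it must act differently on two matching epithelia a short distance apart in the same head and the same bath. An occasional fold or detachment might do that in one fish, but nothing here favours the same side across ten. Any etching should likewise be bilateral, and we are outlining the stained epithelium itself.

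We should therefore expect both maculae to be visible and their measured areas to match closely. Individual pairs may differ by roughly a few percent to ten percent through natural variation and outlining error, with no consistent direction and a mean left-to-right ratio near one. Absolute areas will probably be smaller than in life, but the comparison between sides should hold.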